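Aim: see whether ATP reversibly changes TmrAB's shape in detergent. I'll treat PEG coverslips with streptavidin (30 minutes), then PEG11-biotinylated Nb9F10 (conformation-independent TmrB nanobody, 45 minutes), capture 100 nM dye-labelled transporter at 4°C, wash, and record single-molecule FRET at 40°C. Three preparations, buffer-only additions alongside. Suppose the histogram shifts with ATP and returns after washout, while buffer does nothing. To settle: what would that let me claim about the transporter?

The first thing I would weigh is whether the population you observe changes during the experiment. A nanobody with an off-rate of roughly 0.0001 to 0.001 per second would hold its target for tens of minutes to hours, perhaps less at 40°C, and illuminated dyes will bleach sooner. You may therefore lose spots and need fresh fields. However, loss or heat damage would drift in one direction and appear with buffer too. Neither would restore the original histogram on washout, and TmrAB comes from a thermophile, so 40°C is mild.

Next is supply against consumption. Capture at 100 nM could crowd the surface, but that would be obvious as overlapping spots and is fixed by dilution. At a resolvable density, a channel holds roughly ten million transporters. Even at ten turnovers per second each, they would consume about 10¹¹ ATP molecules in twenty minutes, against roughly 10¹⁶ in 20 μL of 1 mM ATP. Depletion is negligible, and turnover should be fast enough for the protein to reset during a washout lasting minutes.

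Finally, ATP might act on the dyes directly. Collisional quenching at millimolar concentrations over a lifetime of about a nanosecond would amount to roughly a percent at most, too little to explain a clear redistribution between FRET states. A change in dye surroundings caused by protein movement would still report a conformational change, although it would complicate conversion to distances.

You could claim that ATP reversibly shifts the conformational distribution of labelled, nanobody-tethered TmrAB in detergent at 40°C, as reported by the labelled positions. That meets your aim. The result would not by itself distinguish binding from hydrolysis as the driver, or show substrate transport or the same state populations in a membrane.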